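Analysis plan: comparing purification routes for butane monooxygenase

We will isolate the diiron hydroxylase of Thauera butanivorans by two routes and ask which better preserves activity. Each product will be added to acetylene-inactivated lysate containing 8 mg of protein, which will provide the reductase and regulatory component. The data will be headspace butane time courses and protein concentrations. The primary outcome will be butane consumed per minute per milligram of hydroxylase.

A ranking based on one generous dose could reject the better route. Too much hydroxylase can depress total consumption, probably by sequestering the few partner molecules available.

We will therefore centre each series on 0.1 mg per mg of lysate protein, testing 0.2, 0.4, 0.8 and 1.6 mg against one lysate pool. This guide derives from a single related enzyme, where 0.25 mg per mg can be excessive, so our curves will define the valid range. We will report (supplemented rate − unsupplemented rate)/mg added from the proportional region only. Failure at high doses will never establish inactivity.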